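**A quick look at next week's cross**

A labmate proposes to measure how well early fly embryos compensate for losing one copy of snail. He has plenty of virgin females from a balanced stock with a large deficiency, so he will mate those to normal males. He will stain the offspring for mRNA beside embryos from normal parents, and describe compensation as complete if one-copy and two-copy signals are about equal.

**Review:** Equal signals would not settle this. Supplying the deficiency through the mother lifts the snail ratio by about 0.25 over supplying it through the father, enough for partial compensation to pass as complete. The mother's genotype probably drives the rise.

He should also mate deficiency males to females of the normal control stock, stain stage-matched embryos together, and divide mean one-copy signal by mean two-copy signal for each direction. If the answers differ, he should report both and take the paternal ratio, with its matched mothers, as his working estimate.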